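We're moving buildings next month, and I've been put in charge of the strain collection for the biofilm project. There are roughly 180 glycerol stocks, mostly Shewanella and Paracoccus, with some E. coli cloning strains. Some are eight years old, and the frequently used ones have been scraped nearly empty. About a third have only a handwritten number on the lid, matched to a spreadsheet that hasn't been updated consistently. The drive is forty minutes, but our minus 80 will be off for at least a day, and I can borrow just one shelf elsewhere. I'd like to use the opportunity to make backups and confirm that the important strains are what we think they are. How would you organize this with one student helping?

I would make fresh backups of the important strains now, move everything frozen, and leave the rest of the verification until afterward. Your 180 tubes fill only two or three boxes, so one shelf will hold both originals and duplicates.

In week one, inventory the boxes on dry ice, with one person reading and the other recording. Photograph the lids, assign unique IDs, and flag anything irreplaceable, nearly empty or ambiguous.

In weeks two and three, streak those strains in batches of about twenty without thawing them. Use LB at 30°C for Shewanella and most Paracoccus, and 37°C for E. coli, with antibiotics for plasmids. Rescue nearly empty tubes in broth too. Freeze a master and a working vial in 15 to 20% glycerol with printed cryolabels, and keep the originals.

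Sequence 16S to confirm genus, but use PCR across the mutation or plasmid to distinguish derivatives. Whole-genome sequencing is worthwhile for the few strains the project depends on.

In week four, check that the new stocks grow and put the masters and originals on the borrowed shelf. Move the working set on dry ice in an unsealed insulated box, with the vehicle ventilated and enough ice for three days. Load your freezer only after it has held minus 80 overnight, and leave the masters elsewhere permanently if you can.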